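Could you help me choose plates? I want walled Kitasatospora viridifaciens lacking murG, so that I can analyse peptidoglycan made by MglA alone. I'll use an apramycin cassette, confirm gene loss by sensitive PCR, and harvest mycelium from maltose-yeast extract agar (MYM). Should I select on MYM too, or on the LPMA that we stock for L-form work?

Leftover gene copies are the usual concern in these multichromosomal cells, but your PCR covers that. Think instead about letting the final experiment dictate the selection medium. Getting a new mutant to form its first colony and growing an established one are separate demands, and conditions can meet the second while failing the first.

MYM is such a medium. A murG deletion strain grows and sporulates normally there, yet selecting there fails to yield it, even with MglA available. The evidence is qualitative and the reason unknown, but you could be left with no wall to analyse and a false belief that MglA isn't enough.

Choose LPMA, which contains 20% sucrose. Plate at 30°C, overlay with 50 µg/mL apramycin after about 20 hours, and allow one to two weeks. Restreak and screen on LPMA as well, because murG is lost only at the second crossover. Once PCR finds no intact copy, move promptly to MYM, since long osmotic stress can select wall-free variants, and check for hyphae before harvesting.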